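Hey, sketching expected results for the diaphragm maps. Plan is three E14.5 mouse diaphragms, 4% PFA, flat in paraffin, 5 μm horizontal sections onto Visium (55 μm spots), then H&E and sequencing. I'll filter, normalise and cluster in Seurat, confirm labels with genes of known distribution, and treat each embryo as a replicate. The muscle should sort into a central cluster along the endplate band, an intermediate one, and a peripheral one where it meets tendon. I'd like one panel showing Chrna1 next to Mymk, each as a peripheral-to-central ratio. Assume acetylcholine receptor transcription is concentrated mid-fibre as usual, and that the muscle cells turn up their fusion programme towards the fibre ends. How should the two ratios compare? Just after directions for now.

Each 55 μm Visium spot pools RNA from several cells, so it reports a local average. Diaphragm fibres run from the ribs to the central tendon, with endplates about halfway along, and transcripts tend to stay near the nuclei that made them. At E14.5 that span is roughly several hundred micrometres or more, so a flat section puts the middle and ends in different spots.

On your assumptions, the ratios should go in opposite directions. Chrna1 peaks at the endplate band, so its peripheral-to-central ratio should be below 1. Mymk encodes the fusion protein myomaker and rises towards the fibre ends, so its ratio should be above 1. Spots straddling tendon will dilute both muscle transcripts by the same factor, which could soften the Mymk rise but leaves their order unchanged.

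For the panel, plot log2 ratios with one point per embryo and a line at zero. Chrna1 should sit below the line and Mymk above it.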